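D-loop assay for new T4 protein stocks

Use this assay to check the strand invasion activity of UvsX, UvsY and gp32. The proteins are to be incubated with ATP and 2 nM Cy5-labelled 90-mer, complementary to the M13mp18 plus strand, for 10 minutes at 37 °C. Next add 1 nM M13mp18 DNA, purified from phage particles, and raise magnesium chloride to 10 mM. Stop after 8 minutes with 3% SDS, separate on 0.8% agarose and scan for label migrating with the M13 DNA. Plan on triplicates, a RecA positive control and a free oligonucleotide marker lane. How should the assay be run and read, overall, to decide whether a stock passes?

Do not pass any stock on the assay as written. Replace the phage-derived DNA with supercoiled, double-stranded M13mp18 RF I, and add a no-protein control.

DNA from M13 particles is the single-stranded plus strand, so there is no duplex to invade. Spontaneous uptake into a supercoiled duplex would be slight in 8 minutes at 37 °C, but here the 90-mer can simply anneal to its exposed complement in 10 mM magnesium. That hybrid survives SDS and migrates with M13, so inactive UvsX could appear to pass, especially as gp32 and UvsY can assist annealing. Neither the RecA lane nor the marker would reveal this.

With RF I prepared without alkaline denaturation, run triplicates alongside no-protein, no-ATP and no-UvsX reactions. Measure the fraction of label migrating with M13, which cannot exceed about half at these concentrations. Pass a stock if RecA works and the UvsX-dependent signal is well above background and comparable to a known good stock. To pass UvsY or gp32, use conditions where omitting it lowers the signal.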